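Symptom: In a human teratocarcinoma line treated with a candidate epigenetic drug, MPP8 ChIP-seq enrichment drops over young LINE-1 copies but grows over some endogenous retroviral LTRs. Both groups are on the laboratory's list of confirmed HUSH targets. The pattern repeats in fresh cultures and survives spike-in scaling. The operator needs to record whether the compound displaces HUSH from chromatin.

Action: Immunoprecipitate TASOR from both vehicle-treated and drug-treated cells, ideally through an endogenous tag. This subunit defines HUSH. MPP8 also associates with KRAB zinc finger–TRIM28 complexes, which can occupy the very same LTRs. Confirmed targets, repeats and spike-ins therefore cannot establish whose MPP8 you recovered.

Analysis: Label vehicle peaks as TASOR plus MPP8 or as MPP8 only. Separate them by TRIM28 binding, then by repeat family and H3K9me3, without requiring that mark of a target. Compute normalized log2(drug/vehicle) for both proteins in every group.

Interpretation: Lower TASOR with higher MPP8 means that HUSH was lost while independent MPP8 binding grew. Expect a similar gain at TRIM28-bound, MPP8-only peaks. If both subunits rise, HUSH recruitment is supported. Follow up with subunit immunoblots, co-immunoprecipitation and a LINE-1 ORF1 blot.

Limits: The discrepancy is known from mouse embryonic stem cells, so let the paired profiles decide whether it occurs in your line. Without TASOR, record "MPP8 binding changed; HUSH occupancy at TRIM28-bound sites unresolved."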